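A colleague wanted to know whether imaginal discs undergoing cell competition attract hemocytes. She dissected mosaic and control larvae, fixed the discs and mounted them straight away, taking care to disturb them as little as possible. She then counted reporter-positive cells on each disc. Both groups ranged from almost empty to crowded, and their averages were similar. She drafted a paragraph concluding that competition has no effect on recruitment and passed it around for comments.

The conclusion is premature, because these discs were never washed. Any disc picks up loose hemocytes from the hemolymph, and that fluctuating background can conceal recruited cells, which seem to spread and attach more firmly. She may object that washing takes more cells from one genotype than the other. That unequal loss is what reveals recruitment. She should repeat the work as follows.

1. Keep a genetic reporter, preferably nuclear. If antibodies are necessary, tally every wash and agitated incubation from fixation to mounting, and check the whole procedure against the reporter.

2. Fix for 30 minutes at room temperature in 4% paraformaldehyde.

3. Take three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20 as the starting point. A still soak cannot be assumed to work.

4. Calibrate, which matters most. Mount controls and a known recruiting condition after each of zero to five washes, and after any full staining procedure. Graph cells per disc against washes. Choose a point where controls reliably carry only a few cells and the recruiting discs keep clearly more. Use it unchanged on independent samples.

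5. Read any negative result against that graph. High, scattered controls suggest underwashing. Nearly empty discs, positive control included, suggest overwashing, in which force may count as much as number.

6. Measure hemocyte nuclear area as a proxy for flattening. A population with larger nuclear areas on competing discs can be seen even without washing, giving a check independent of detachment.

7. Report wash-resistant hemocytes per disc, stating how many washes were used, how long they lasted and how they were agitated.

This count does not represent all hemocytes touching the disc in life, or cells embedded in tissue. Firmer adhesion is an inference, most support comes from Myc-driven competition, and findings elsewhere are mixed. Her own calibration must show that the approach works for her discs.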